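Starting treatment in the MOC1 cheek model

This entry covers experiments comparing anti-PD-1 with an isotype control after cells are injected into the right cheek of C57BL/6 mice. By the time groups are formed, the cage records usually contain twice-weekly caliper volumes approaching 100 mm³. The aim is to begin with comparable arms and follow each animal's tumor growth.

1. Obtain CT scans before allocating. Calipers also grip muscle, so nearly tumor-free cheeks can read 100 mm³, even on blinded repeats.
2. Register each head to its mirror image and subtract the healthy side automatically, because tumor resembles neighboring tissue.
3. Enroll above the floor found in tumor-free cheeks, and randomize within blocks of imaged volume to balance actual burden.
4. Calculate fold-change only between scans, with baselines well above rescan error, because baseline errors distort ratios.
5. If imaging is unavailable, randomize on a fixed day and compare later absolute volumes, so nothing depends on small readings.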